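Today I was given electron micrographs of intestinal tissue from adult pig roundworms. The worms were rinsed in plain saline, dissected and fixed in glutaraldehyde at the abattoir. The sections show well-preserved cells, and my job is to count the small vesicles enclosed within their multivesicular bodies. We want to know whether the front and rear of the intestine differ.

The usual approach is simply to count vesicle-sized objects, which can mislead in worm culture medium because mycoplasma may persist there and purify with them. For that work I would use ciprofloxacin throughout and test every harvest specifically.

These tissues, however, were fixed on collection. Nothing was cultured or pelleted, and I can see each vesicle inside the compartment that made it. Ordinary counting is sound here. I will code the images, sample fields systematically and compare the two regions, treating each worm as one replicate.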